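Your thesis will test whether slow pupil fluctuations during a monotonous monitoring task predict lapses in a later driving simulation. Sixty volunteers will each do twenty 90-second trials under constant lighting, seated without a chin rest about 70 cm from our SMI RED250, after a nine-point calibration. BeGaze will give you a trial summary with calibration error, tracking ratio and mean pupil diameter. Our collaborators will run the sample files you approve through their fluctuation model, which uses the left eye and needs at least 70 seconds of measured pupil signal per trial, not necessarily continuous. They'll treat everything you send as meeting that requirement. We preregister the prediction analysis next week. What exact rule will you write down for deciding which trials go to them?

The signal starts as a camera image of each eye, from which the tracker estimates pupil size and gaze position. Without a chin rest, a volunteer can turn or slump so that the left eye is lost while the right is still followed. Gaze may then continue with no left pupil measurement behind it.

Next, each moment becomes a row in a file. A lost pupil could appear as a zero, a blank or an absent row, and binocular averaging or gap filling could put a plausible number in its place. Neither file length nor a populated column therefore guarantees measured signal.

BeGaze then condenses those rows into the summary. Seventy of ninety seconds suggests a tracking ratio of 78%, but that ratio describes gaze availability, so a trial could pass with too little left pupil data. Mean diameter says nothing about duration, and calibration error concerns where someone is looking. Since the collaborators will accept whatever arrives, any shortfall would go straight into their model. The count has to come from the samples.

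Scattered blinks need no separate limit, because continuity is not required. Constant lighting makes luminance a minor worry. A stricter cutoff would tend to discard drowsy trials, which are the ones the prediction most needs.

I will preregister that a trial is sent only if its unfilled sample export contains at least 70 seconds of valid left pupil data within the 90-second window. A valid sample has a unique timestamp and a finite, positive left pupil diameter, and is not marked as a left-eye blink or loss. Duration is the valid count divided by the recorded sampling rate, which means at least 17,500 samples at 250 Hz. Before registering, I will record one pilot trial with the left eye covered for thirty seconds, to confirm that the export shows the loss and the script rejects the trial. I am confident in this rule, provided that pilot shows the left channel is independent of the right.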